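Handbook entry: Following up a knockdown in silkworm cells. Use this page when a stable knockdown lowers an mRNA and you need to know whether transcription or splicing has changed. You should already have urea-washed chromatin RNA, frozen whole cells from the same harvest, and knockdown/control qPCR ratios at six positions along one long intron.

1. Tile total RNA too. Slowly degraded excised introns may survive washing, and their 3'-weighted signal can make faster splicing resemble reduced initiation.
2. Calibrate the control's total profile before reading ratios. A 5'-to-3' decline means lariat degradation outpaces elongation, so a rising total ratio indicates slower splicing.
3. Fit both ratio profiles with S(x) = F[(L − x)/v + 1/ks + fx/kd] to separate initiation (F) from splicing (ks). Here x is position, L intron length, v elongation speed and kd lariat degradation speed.
4. Fix retention f at 1 for total RNA, but fit it for chromatin, where it is unknown.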